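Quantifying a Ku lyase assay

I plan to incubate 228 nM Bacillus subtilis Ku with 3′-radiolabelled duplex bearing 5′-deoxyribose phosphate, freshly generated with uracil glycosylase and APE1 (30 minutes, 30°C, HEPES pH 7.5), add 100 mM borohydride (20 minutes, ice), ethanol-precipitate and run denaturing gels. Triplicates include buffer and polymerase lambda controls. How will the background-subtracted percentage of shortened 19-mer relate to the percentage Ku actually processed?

The 5′-deoxyribose phosphate can leave by spontaneous β-elimination, giving the same 19-mer that Ku would produce. To spoil your measurement, that loss would have to consume much of the substrate or differ substantially between tubes. Fresh substrate and half an hour at 30°C in HEPES at pH 7.5 are mild conditions, and borohydride reduces the remaining sugar to a stable form before precipitation and heating. I would roughly expect a background of a few percent to 20%, including loss during substrate preparation. Your buffer control goes through the same steps and measures it directly.

Subtraction does introduce a small bias, because molecules that lose their sugar spontaneously are unavailable to Ku. If the background is 10% and Ku processes half of the remainder, you will see 55% product and report 45%. That is a modest underestimate, which becomes important only with high background or nearly complete conversion.

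Borohydride could also trap Ku on the DNA as a covalent intermediate, removing label from the two bands you count. However, it captures only molecules in that state at the quench, and once elimination has occurred, the 3′-labelled 19-mer is no longer covalently attached. This should be a minor fraction, and appreciable trapping would show up as label near the wells or reduced recovery. Ordinary precipitation losses should affect the two nearly identical strands alike.

Your background-subtracted percentage should therefore track the percentage processed closely, reading slightly low. Calculate product divided by product plus substrate within each lane. To express it as a share of the available substrate, use 100 × (Ku − buffer)/(100 − buffer), with both values in percent. Polymerase lambda will confirm the product position and that the substrate is cleavable. The assay is sound as planned.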